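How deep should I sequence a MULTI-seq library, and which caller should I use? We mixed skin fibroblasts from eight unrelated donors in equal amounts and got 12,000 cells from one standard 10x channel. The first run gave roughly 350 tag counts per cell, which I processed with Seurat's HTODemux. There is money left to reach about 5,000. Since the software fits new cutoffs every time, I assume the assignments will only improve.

Hold off on the order. Past an optimal depth, HTODemux and GMM-Demux can become less accurate because they call more singlets as doublets. One untested explanation is that depth makes faint contamination look like a second positive tag. With seven wrong tags available, an independent 5% false-positive rate for each would spoil 1 − 0.95^7, or about 30%, of your singlets.

1. Decide whether reads are limiting. Most callers do well from around 100 counts per cell, so 350 should be enough unless your background is high.

2. Move to demux_tags from CellBouncer or to deMULTIplex2. Both are steadier across depths.

3. Predict the doublets without using the tags. Standard chips produce about 0.8% per 1,000 recovered cells, making D = 9.6%. Only pairs from different donors are visible, so multiply by 1 − Σp², where p is each donor's share. Your target is 9.6% × 7/8 = 8.4%.

4. Downsample the tag reads to 0.1%, 1%, 10%, 25% and 50%, with three random draws each. Run HTODemux and the new caller on the same cell barcodes at every level and at full depth. A curve that climbs beyond about 8.4% points to overcalling. A flat curve today says little about 5,000 counts, so redo it after any further sequencing.

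5. Use your donors' genotypes. Take the consensus of several genetic demultiplexers and score each tag caller's precision and recall against it. Newly called doublets containing just one genotype are probably good cells.

6. If doublets are inflated, change the caller before changing loading or staining. Then look for missing doublets and surplus unassigned cells. Both hashSolo and hashedDrops with confident.min=0.5 can accept many true doublets as singlets, while default hashedDrops can lose most singlets in noisy data. If you must keep HTODemux, thin the counts or tighten its threshold and validate again.

The evidence for overcalling is thin, so rely on steps 4 and 5 to learn where it starts and how large it is in your pool.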